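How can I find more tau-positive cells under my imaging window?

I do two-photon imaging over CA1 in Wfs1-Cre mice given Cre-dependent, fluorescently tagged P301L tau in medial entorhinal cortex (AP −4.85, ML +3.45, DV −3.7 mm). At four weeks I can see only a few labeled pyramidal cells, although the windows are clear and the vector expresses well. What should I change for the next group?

Most people would raise the titer, trusting Wfs1-Cre to direct tau to CA1. However, the destination also depends on depth. At your AP and ML, DV −3.7 favors the dentate gyrus and labels CA1 more weakly, whereas DV −3.3 gives CA1-selective spread. Move up to −3.3. Also section your existing brains, map the injections and look for dentate tau below your imaging plane. The evidence is slim and your construct is tagged, so first check axon destinations from both depths with a Cre-dependent reporter.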